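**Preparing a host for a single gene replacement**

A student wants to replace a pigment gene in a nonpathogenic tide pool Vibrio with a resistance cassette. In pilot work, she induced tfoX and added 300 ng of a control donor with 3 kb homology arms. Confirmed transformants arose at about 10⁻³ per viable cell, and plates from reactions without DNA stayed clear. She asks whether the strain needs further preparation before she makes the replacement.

She should proceed with her existing tfoX protocol. Adding the second competence regulator, QstR, is worth testing when tfoX induction yields only rare transformants, since uptake and integration genes may then be underexpressed. One transformant per thousand cells shows that this host already expresses them well, so extra QstR is unlikely to repay the cloning.

She can flank the cassette with 3 kb arms from the pigment locus, transform with 300 ng as before, and include a control without DNA. She should then restreak several resistant colonies and verify both junctions and loss of the original gene by PCR.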